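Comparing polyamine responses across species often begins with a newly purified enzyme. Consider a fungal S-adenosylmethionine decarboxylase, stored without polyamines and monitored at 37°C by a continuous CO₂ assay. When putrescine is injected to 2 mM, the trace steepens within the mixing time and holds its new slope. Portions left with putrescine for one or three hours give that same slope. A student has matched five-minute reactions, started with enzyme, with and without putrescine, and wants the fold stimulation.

Most people would divide one rate by the other, and here that is correct. Fit a straight line to the initial part of each trace, subtract the slope of the matching enzyme-free blank, and calculate stimulation as the corrected rate with putrescine divided by the corrected rate without it. Use equal enzyme and substrate concentrations, and report them alongside the variation between replicates.

This calculation can mislead when an enzyme is still becoming activated during the measurement. The Trypanosoma brucei enzyme appears to behave that way, even with millimolar putrescine. For that protein, both the treated sample and its control are held for about two hours at 37°C before substrate is added, since an immediate assay risks understating the response.

The fungal enzyme, however, reaches its new rate during mixing, and hours of further contact add nothing. Its five-minute reactions therefore already measure the fully developed response at this putrescine concentration. A long warm incubation would cost time without improving the estimate. The student should use the existing traces and report their ratio.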